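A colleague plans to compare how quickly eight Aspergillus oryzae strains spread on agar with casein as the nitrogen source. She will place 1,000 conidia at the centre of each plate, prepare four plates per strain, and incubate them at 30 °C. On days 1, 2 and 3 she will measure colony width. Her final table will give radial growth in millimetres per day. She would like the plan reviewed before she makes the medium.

The plan is sound. The familiar difficulty with A. oryzae on casein arises when the plates are used to score protease: at 30 °C the colony grows over its halo, and a producer can be underrated. A week at 4 °C before reading is a workable response to that. Her table, however, contains only growth rates, and a colony's edge remains visible whether or not there is clearing beneath it. A cold hold would add time at a temperature she isn't studying.

She should proceed as follows.

1. Pour equal volumes from one batch of Czapek-Dox agar with 1% casein substituted for sodium nitrate, so that depth and composition match.
2. Prepare spore suspensions from cultures of similar age. Deliver the 1,000 conidia in the same small volume, and let each drop soak in before moving the plate.
3. Distribute the strains randomly within the 30 °C incubator, so that none always occupies a warmer spot.
4. Each day, measure two perpendicular diameters through the base of the plate and average them. Record the time and return the plate promptly. Handle it gently to avoid scattering spores.
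5. Plot diameter against time for each plate, check that the increase is roughly linear, and halve the slope to obtain radial growth.
6. Report each strain's mean and standard deviation, treating the plate as the replicate.

There is no reason to flood the plates with trichloroacetic acid, which reveals halos and would end her time course. She should describe the results as colony expansion on casein agar, since they don't directly measure enzyme output. The plan is approved, with all measurements taken straight from the incubator.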